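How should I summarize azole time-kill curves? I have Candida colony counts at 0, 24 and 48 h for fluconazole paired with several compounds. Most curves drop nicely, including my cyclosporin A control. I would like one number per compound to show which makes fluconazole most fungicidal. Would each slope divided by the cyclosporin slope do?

Curves like these arise when most cells die early and sampling ends before any survivors have visibly recovered. Cyclosporin cultures can be growing again by 72 h while an equally fast partner holds counts down, so your ratio could mislead.

Repeat through 72 h, plating washed cells on drug-free agar even from cleared cultures. Rank by log₁₀(starting CFU) − log₁₀(72 h CFU), calling three logs fungicidal and undetectable counts tied. Evidence for this regrowth is narrow, so check whether your own curves climb from their lowest points.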